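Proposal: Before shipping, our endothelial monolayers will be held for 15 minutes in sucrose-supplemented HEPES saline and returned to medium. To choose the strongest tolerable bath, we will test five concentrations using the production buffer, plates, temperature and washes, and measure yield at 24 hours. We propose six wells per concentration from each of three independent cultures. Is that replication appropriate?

Review: A tolerance curve from one substance can mislead when it is applied to others, since it includes that substance's particular effects. For instance, sucrose can damage endothelium more than nominally equivalent NaCl. Findings vary among groups, so a general shrinkage limit calls for checking both.

Here, however, sucrose represents nothing but itself. The test reproduces the very treatment you will use, and whatever harm the bath does belongs in your answer. Keep all the wells for sucrose. The replication is a reasonable start: average the six wells, treat cultures as the independent units, and choose the highest concentration that preserves yield in all three.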